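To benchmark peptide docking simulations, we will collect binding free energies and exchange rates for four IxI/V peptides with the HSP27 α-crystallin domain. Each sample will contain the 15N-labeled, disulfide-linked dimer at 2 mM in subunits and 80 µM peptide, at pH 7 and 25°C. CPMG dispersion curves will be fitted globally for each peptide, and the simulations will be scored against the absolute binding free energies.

Each CPMG Kd will be checked against a titration reaching about 95% saturation. In this system, a convincing equal-R2 fit recovers the shift differences yet inflates Kd around tenfold, which would misplace a benchmark by about 1.4 kcal/mol. Where a mismatch accompanies persistently weak peaks, we will confirm concentrations, hold the bound fraction at approximately peptide/(subunits + titration Kd), and fit the bound R2 freely. Whether this improves the rates is unknown, so we will list both sets and score the simulations against titration free energies.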